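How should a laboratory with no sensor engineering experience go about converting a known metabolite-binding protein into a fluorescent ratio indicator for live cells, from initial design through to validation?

I would sandwich the protein between cyan and yellow fluorescent proteins, screen a small library of fluorophore and linker variants in bacteria, and take only the best into cells. Allow six to twelve months, and check the literature and Addgene first for an existing sensor.

1. Confirm that the protein changes shape on binding, ideally from open and closed structures. Aim for a Kd near the expected free metabolite concentration.
2. Remove any signal peptide and attach mTurquoise2 and monomeric Venus to the termini. Even adjacent termini that barely move can work, probably because binding reorients the fluorophores, whereas inserting both into the most mobile loops risks disrupting folding or closure. Borrowing an established sensor backbone saves work.
3. Build 24 to 96 variants. First cross native and circularly permuted donors and acceptors (five of each gives 25 pairs), since the best geometry is hard to predict. Then try linkers of zero to eight residues and small terminal truncations on the best pairs.
4. Express them in E. coli overnight at 18 C. Excite lysates at 430 nm with and without ligand, looking for opposite changes at 475 and 530 nm. Bacterial metabolite can mask responses, so desalt or purify before rejecting designs.
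5. Purify the best, aiming for at least a 20 to 30% ratio change. Measure affinity, reversibility, selectivity and pH sensitivity at 37 C in a cytosol-like buffer.
6. Tune affinity with mutations near the pocket, and make a nonbinding mutant, your most valuable control for artefacts.
7. Image cells at modest expression, subtracting background from each channel before taking ratios. Raise and lower the metabolite, checking that the control stays flat and that the ratio is independent of brightness.
8. Calibrate in permeabilised cells, and confirm one biological response independently, for example by mass spectrometry.

If terminal fusions barely respond, insert one fluorophore into a tolerant surface loop. If you need larger signals, insert circularly permuted GFP into the binder and add a red reference protein, accepting more screening and greater pH sensitivity. If the binder hardly changes shape, try a homologue early.

Run a published sensor on your plate reader and microscope before testing your own, so that you can tell a failed design from a failed measurement.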